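A cell biologist who stains patient cells for the copper pump ATP7A and sees nothing would naturally assume that the protein is gone. Yet the stain shows mainly protein gathered in one compartment, the Golgi, and a normal amount can be invisible when scattered. A test that needs two things cannot tell you which one is missing.

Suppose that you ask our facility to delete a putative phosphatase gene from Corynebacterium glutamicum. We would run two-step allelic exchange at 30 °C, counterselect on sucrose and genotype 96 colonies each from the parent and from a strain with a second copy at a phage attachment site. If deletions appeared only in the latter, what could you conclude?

Our screen also needs more than one thing. Wherever detection has added conditions, real positives drop out. Just as the pump must gather to be seen, a viable mutant must arise, compete with wild-type siblings and survive sucrose to be counted. A dispensable gene could therefore look essential. This can happen in Mycobacterium smegmatis, and is a suspicion worth checking in your organism.

You could conclude only that the second copy aids recovery. To test viability, transform the deleted strain with equal amounts of empty and gene-carrying vectors that use the same attachment site and a new marker. Select only for that marker, and verify loss of the resident copy. If neither swaps in, use regulated depletion. If only the gene-carrying vector does, essentiality is well supported. If both do so readily, the gene is dispensable and you have your null.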